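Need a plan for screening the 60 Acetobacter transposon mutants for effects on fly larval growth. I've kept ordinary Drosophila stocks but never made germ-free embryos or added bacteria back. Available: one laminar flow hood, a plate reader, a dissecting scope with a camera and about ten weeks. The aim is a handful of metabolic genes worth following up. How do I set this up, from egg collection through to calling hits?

I'd screen in vials, using larval length as the readout, then retest the best candidates.

1. Spend weeks 1 to 3 expanding flies and piloting germ-free against parent-inoculated larvae. Try autoclaved diets with 5 to 20 g/l yeast, minimising preservatives, and choose the clearest growth difference.
2. Collect eggs overnight on yeasted juice agar. In the hood, treat them in a mesh basket with about 2.5% hypochlorite for two to three minutes, then 70% ethanol, then three sterile water rinses. Transfer 30 to 40 per vial.
3. Grow bacteria in shaken mannitol broth or MRS at 30°C, recording growth curves. Wash in PBS and add 50 µl at OD 0.1 per vial. Rear at 25°C.
4. In weeks 4 to 7, screen 20 mutants per batch in triplicate, covering everything twice. Always include six parent and three germ-free vials, and plate homogenates to check sterility.
5. Around day five or six, before any pupate, heat-kill and photograph 20 larvae per vial and measure them blind in ImageJ. Daily pupariation counts are an easier alternative if imaging is too slow.
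6. Treating vials as replicates, shortlist mutants differing from their batch's parent by over two standard deviations in both runs.
7. In weeks 8 to 10, retest the top ten with six vials each, confirm insertion sites and count bacteria in the food.

Prioritise mutants that reach normal numbers, since poor growers give less informative hits. Complement these afterwards, as insertions can affect downstream genes.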